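Can one normal part prove that the whole is sound? In cells with defective mitochondrial ribosomes, the subunit MT-CO2 can give a normal blot band although its enzyme, complex IV, has lost activity. Possibly a little residual synthesis maintains this durable protein. A marker overstates success when it can outlast the function it represents.

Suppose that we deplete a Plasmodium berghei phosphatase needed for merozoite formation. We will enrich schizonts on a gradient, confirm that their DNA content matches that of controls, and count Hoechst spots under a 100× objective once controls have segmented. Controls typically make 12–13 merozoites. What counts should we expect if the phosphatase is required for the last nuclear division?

Here too, the thing observed requires less than the outcome, so it can survive the defect.

| Role | Blot | Schizont |
|---|---|---|
| Marker | MT-CO2 band | Separate DNA spots |
| Outcome | Active enzyme | Divided nuclei |
| Also required | Other subunits | Partition of the envelope |

One might expect the count to halve. But Plasmodium chromosomes separate inside an intact envelope, so many depleted cells could still exceed ten spots, making the phosphatase seem dispensable for division.

Remember that Hoechst foci in arrested schizonts may be chromosome sets in undivided nuclei. Count Giemsa nuclei separately at the same time point, and compare each stain with its own control. If only the last division fails, expect few cells above ten by Giemsa, and up to about two foci per Giemsa nucleus. Evidence for this reading is limited, and Giemsa may merge crowded nuclei, so give both counts and confirm with envelope imaging.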